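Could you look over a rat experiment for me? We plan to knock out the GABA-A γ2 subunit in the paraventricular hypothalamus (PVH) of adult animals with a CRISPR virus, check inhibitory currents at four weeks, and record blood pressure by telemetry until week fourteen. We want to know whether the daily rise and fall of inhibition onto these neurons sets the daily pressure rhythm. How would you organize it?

In mice, adult PVH γ2 deletion initially resembles simple disinhibition, but causes apoptosis by eight weeks and tissue loss by twelve. Rats may differ, but your recordings would sample only survivors. Start with what works in mice: replace γ2 in adults with a constitutively expressed copy, then confirm that the protein stays near native levels around the clock. At weeks four and fourteen, stain for cleaved caspase-3 and count NeuN-positive neurons against rats given control virus. Attribute pressure changes to signaling only if counts are normal and caspase-3 is not raised.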